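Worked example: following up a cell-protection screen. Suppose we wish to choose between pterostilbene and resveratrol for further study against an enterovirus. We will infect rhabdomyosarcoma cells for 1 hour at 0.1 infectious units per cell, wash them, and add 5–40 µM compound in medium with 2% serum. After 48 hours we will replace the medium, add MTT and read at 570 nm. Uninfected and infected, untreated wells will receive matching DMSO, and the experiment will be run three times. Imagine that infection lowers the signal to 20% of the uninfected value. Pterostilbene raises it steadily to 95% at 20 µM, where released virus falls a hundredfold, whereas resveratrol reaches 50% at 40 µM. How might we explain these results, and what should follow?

MTT reports metabolically active cells, so pterostilbene restores about 94% of the signal lost to infection, calculated as (95 − 20)/(100 − 20). Resveratrol restores about 38% at twice the concentration.

Could pterostilbene lower virus yield simply by killing cells or slowing their growth? Either effect would push the MTT signal down, yet it rises steadily to nearly the uninfected value. A culture so close to normal cannot have lost enough cells to explain a hundredfold fall in virus. Any toxicity from resveratrol might limit its rescue, but that would hardly make it the better candidate.

The simplest explanation is that pterostilbene suppresses viral multiplication and thereby spares the cells. Only about a tenth are infected initially, and compound is added afterwards, so it could act on replication, release or spread to new cells. Its two methoxy groups may improve uptake and metabolic stability relative to resveratrol.

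We should take pterostilbene forward, determine its EC50 and selectivity index, and locate the affected step through single-cycle time-of-addition experiments with viral RNA and protein measurements.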